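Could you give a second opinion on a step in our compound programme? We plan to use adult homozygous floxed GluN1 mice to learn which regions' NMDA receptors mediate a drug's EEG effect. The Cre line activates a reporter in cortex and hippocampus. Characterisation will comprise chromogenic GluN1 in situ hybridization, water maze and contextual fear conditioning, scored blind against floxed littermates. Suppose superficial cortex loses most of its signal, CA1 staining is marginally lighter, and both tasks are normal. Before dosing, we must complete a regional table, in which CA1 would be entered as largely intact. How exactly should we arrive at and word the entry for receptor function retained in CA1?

The table asks about receptor function, so I need to work out how much loss these observations could conceal. CA1 pyramidal cells express GluN1 abundantly and are packed into a narrow band. Chromogenic detection is enzymatically amplified, and development long enough to show scattered cortical cells can saturate that band. A fall to half or even a quarter of normal transcript might then look only marginally lighter, while a similar fall in cortex looks dramatic. Overlapping unrecombined cells could also hide neighbours that have lost the gene entirely.

Does normal behaviour narrow the range? Not much, because standard water maze and contextual conditioning can survive substantial partial loss of hippocampal NMDA receptors. Blind scoring removes bias without adding sensitivity. The reporter shows that Cre reaches the hippocampus, although reporters can recombine more readily than the target locus, so it does not prove deletion either.

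The error could also run the other way. GluN1 is made in excess of its partner subunits, so a sizeable transcript reduction might spare synaptic currents. The evidence therefore fits anything from nearly normal function to loss of most of it. I am confident that it cannot separate those possibilities, and a wrong entry could assign a hippocampal drug effect to cortex.

I would derive the entry from whole-cell recordings of CA1 pyramidal cells at the dosing age, measuring the NMDA to AMPA current ratio at Schaffer collateral synapses against floxed littermates. I would sample cells regardless of reporter status, treat the animal as the replicate, and count cells lacking an NMDA component to reveal mosaic deletion.

Until then I would write, "CA1 NMDA receptor function not determined; chromogenic mRNA signal marginally reduced, not quantitative; substantial loss not excluded." Afterwards I would write, "CA1 NMDA to AMPA ratio X% of control, with confidence interval Y and Z% of cells lacking detectable NMDA current," adding "largely intact" only if those numbers support it.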